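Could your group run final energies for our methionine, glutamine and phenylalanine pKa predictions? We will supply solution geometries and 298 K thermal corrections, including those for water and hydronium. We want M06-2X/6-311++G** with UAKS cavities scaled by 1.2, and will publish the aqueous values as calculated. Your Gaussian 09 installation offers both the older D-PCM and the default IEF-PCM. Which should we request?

Because you will publish the values as calculated, any solvent error that changes upon ionization stays in them. One such error arises when a model encloses the molecule in a finite shell while its electrons tail off beyond it. The tail grows as negative charge builds up, so its treatment can tilt an equilibrium, and a formulation's age says little about how well it will work with given empirical radii.

In your reactions the zwitterions and anions have the important tails. Paired with UAKS, IEF-PCM can make amino acids look about two pKa units less acidic than they are. Escaped charge is probably part of the explanation, although the direction is known from experience and not from this argument.

Request D-PCM, and write explicit charge compensation into the request. Together they should reduce your root-mean-square error by half a unit or somewhat more. Leaving out the compensation costs about one unit and erases the benefit. We would use `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` at your present, moderate basis, followed by `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. We will check each log for the compensation and for the cavitation, dispersion and repulsion terms. Water and hydronium will get the same treatment. Please use those computed energies in your conversion, since substituting experimental solvation values may spoil the cancellation of errors.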